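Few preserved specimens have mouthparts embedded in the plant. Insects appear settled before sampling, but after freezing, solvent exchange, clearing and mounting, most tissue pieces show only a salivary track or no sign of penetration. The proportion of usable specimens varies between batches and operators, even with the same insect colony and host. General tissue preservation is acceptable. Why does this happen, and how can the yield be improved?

Most likely the stylets are pulled out during freezing or processing, or withdrawn beforehand. Nitrogen poured directly onto insects tends to knock them off, stylets included, so pour onto the opposite leaf face with them hanging underneath. This suits aphids on thin leaves, but test thicker tissue, which may freeze too slowly. Count embedded stylets after each step in one batch to locate the loss.

- Empty tracks with intact insects suggest withdrawal or dislodging. Freeze them on the undisturbed plant before cutting.
- Detached insects or broken stylets suggest mechanical loss, though bodies often snap off leaving usable stylets embedded. Substitute in precooled solvent so they fix before thawing, exchange liquids gently in one vial, and support coverslips with spacers.
- No track suggests they weren't feeding. Allow overnight settling and select insects producing honeydew, or confirm penetration electrically.

Standardise pouring and timings between operators and collect at least two to three times the number needed, since even careful freezing often loses stylets. If yield stays low, stain salivary sheaths with acid fuchsin, which shows where stylets have been, though not their position at sampling.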